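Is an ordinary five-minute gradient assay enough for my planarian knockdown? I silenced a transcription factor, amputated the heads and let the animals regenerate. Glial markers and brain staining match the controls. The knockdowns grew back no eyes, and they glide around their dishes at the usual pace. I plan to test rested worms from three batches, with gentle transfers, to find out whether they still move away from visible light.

**Best answer:** A phototaxis score reflects both an animal's sensory equipment and the demands recently placed on its nervous system. The second part matters when glia are depleted but eyes and neurons look intact. Such worms can pass at rest and struggle after about 20 minutes of light and shaking, so they need testing before and after that challenge.

Your worms have normal glial staining and no eyes. Any loss of vision is present from the first moment of the trial, and the ordinary rested assay suits your question.

1. Set up a visible-light gradient with outside light excluded. Check that the bright end is no warmer, and avoid ultraviolet light, which planarians can detect without eyes.
2. Use the same arena and depth of planarian water for both groups. Match the animals for size and days since amputation, and alternate the groups through the session.
3. Place each worm gently at the midpoint and record for five minutes.
4. Read its position every minute on a scale that increases toward darkness. Keep every animal that fails to reach the dark side, because those failures are part of the answer.
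5. Use one-sample t-tests to compare each group's mean with the midpoint, which represents chance. Drop time zero, since you chose that position, and apply a Bonferroni correction.
6. Test knockdowns against controls directly, accounting for batch and for repeated observations of each worm. A significant preference in one group and none in the other does not by itself establish a difference.
7. Measure speed and heading to check your impression that locomotion is normal.

If the controls head for darkness while the knockdowns travel just as fast in no consistent direction, you can report a loss of light-guided orientation, consistent with their missing eyes.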